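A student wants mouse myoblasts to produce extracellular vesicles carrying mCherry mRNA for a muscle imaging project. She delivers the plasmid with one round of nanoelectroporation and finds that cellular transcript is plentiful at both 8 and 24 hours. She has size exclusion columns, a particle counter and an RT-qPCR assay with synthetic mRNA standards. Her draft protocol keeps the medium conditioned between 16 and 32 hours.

Question 1. Waiting for cells to package and export a transcript is common practice, so why might it fail here?

Answer. Following poration, vesicle mRNA can crest as early as cellular mRNA, at roughly 8 hours, while particle output crests nearer 12. Loading can then fade even though expression persists. Her protocol could discard the best vesicles and keep mostly empty ones.

Question 2. How should she choose her window?

Answer. She should collect and replace the medium every 4 hours from 0 to 32 hours, including untreated and buffer-porated controls. For each small-vesicle isolate, she measures particles, N, and copies in DNase-treated RNA, M. She compares yield, ΣM, with pooled loading, ΣM/ΣN, and ends collection once extra intervals bring many particles but few copies.

Question 3. What needs confirming?

Answer. These approximate timings are not established for myoblasts, so she should replicate her time course. Reactions without reverse transcriptase will show whether an early peak comes from plasmid DNA. The final pool should contain full-length mRNA and yield mCherry in recipient cells.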